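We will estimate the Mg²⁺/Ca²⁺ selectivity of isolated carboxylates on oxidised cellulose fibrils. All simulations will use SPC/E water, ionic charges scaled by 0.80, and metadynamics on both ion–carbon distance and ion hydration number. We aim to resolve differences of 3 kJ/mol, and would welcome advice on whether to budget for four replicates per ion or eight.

Most reviewers would fear that magnesium loses its water too slowly to be sampled, but you already drive that step by biasing hydration.

My concern is that one parameter value serves two chemically different competitors. If it lies nearer to what one of them needs, every replicate inherits the same tilt. Chemists meet this when they compare photocatalysts in a DMSO-rich solvent chosen to dissolve iridium complexes. The rival catalyst, deazaflavin, decomposes faster there and is undersold.

Your equivalent of that solvent is 0.80. On acetate it treats Mg²⁺ reasonably but binds Ca²⁺ too weakly, probably by removing too much of its charge. I suspect that cellulose will behave similarly, and the spurious magnesium advantage, about 3 kJ/mol, is as large as the effect you seek.

Budget for four replicates initially, and spend the savings beforehand on fitting each ion to experimental acetate affinities. Begin with 0.85 for calcium and 0.80 for magnesium, applied to the carboxylate too, in neutral boxes. Check transfer on a sugar acid with measured affinities. Then add replicates as needed to distinguish the fibril's selectivity from the acetate baseline.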